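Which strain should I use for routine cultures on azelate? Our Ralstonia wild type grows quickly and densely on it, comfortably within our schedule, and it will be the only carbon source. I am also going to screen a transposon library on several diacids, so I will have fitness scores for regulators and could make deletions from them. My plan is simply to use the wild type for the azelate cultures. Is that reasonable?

Yes. The deciding fact is that your wild type already grows as well as you need on your only substrate.

Combining deletions becomes worth testing when the parent cannot use the target and deleting the top screen hit gives poor growth. In that kind of selection, most of the pool is not growing, so even a weak grower can earn a huge relative score. Glutarate is the known example. One Ralstonia strain grows robustly on it when a weakly enriched repressor is deleted along with the top hit, although that second deletion alone gives no growth. Facing a similar problem, you would choose a partner from related substrates and neighboring genes, then compare the double with both singles.

You have no missing growth to recover. In that Ralstonia strain, the double deletion also gives no clear benefit on the eight- and nine-carbon diacids that the parent already uses well, and azelate is the nine-carbon one. Whatever your screen shows about regulators, the wild type will still meet your schedule. Use it for the azelate cultures as planned.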